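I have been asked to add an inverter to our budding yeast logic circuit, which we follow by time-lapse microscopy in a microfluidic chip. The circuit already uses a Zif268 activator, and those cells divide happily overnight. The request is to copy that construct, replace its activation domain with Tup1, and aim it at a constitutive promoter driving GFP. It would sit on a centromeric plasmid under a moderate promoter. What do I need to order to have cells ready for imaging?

I will replace the DNA-binding domain too, building TetR–Tup1 with a nuclear localisation signal and putting four tet operators in the GFP promoter. Our healthy activator tells me little, because Zif268 fused to Tup1 can leave no pickable colonies, even at moderate expression from a centromeric plasmid. Its nine-base site occurs by chance across the genome, so it probably silences genes the cells need. TetR reads 19 bases and represses while allowing normal growth. The evidence is limited and the mechanism inferred, so I will compare colonies with an empty-vector control before booking the microscope.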